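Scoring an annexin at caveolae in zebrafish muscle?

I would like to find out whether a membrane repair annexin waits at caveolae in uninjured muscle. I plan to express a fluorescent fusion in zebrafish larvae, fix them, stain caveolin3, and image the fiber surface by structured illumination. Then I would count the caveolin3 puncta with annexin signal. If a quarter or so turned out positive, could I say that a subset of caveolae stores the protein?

Not from that count. With STED on unroofed fibroblasts, tagged EHBP1 overlaps about a fifth of caveolae and is truly present at the highly curved ones. Yet dynamin2 has at least one mutant that, when overexpressed, gets nearly the same score while mainly sitting at clathrin sites. Electron microscopy correlated with the fluorescence shows it weak or absent at caveolae. You cannot carry those percentages over to fish muscle, but they are a good reason to test yours.

First, add clathrin as your third color to learn whether the annexin collects there. Thermo Fisher's heavy chain antibody MA1-065 at 1:2000 works on fibroblast sheets, so check its staining in larvae before relying on it.

Second, score puncta individually and gather several hundred, from several fibers, that are far from any clathrin. A 150 nm gap between edges is only a starting value. Structured illumination resolves less than STED, so try wider gaps too, and bear in mind that one punctum may hold several caveolae.

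Third, and most important, draw same-sized patches on caveolin3-free surface membrane, equally far from clathrin, and score them identically. Keep them on the membrane, or you will be measuring a different background. Muscle is crowded with caveolae, so check in a pilot image that you can find such patches. If you cannot, you need higher resolution.

If puncta score clearly higher, the difference is due to neither random coincidence nor neighboring clathrin. If they do not, say you found no detectable association away from clathrin, and that you cannot interpret the overlap close to it.

Finally, confirm a positive with endogenous annexin staining and correlative electron microscopy. STED with platinum replicas serves for unroofed cells, though tissue will need an adapted approach, and sparse binding can be missed.

Run the three-color pilot first, and save the storage claim until the native protein is confirmed at caveolae.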